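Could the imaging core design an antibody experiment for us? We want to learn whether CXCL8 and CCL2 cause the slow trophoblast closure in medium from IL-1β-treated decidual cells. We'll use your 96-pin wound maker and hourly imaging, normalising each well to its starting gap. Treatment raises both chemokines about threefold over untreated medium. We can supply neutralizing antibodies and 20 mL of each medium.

Uneven scratches needn't worry you, given the pin tool and per-well normalisation. The harder matter is that you would be inhibiting something your reference condition also contains. If cells benefit from that background level, complete inhibition overshoots, and the function stays poor for a new reason.

A single high dose could therefore leave your treated wells slow and falsely acquit both chemokines. Trophoblasts probably need some CXCL8 and CCL2 to move, despite being slowed by a surplus.

We propose to trim off that surplus and leave the baseline. We'll run each antibody and the pair at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, in treated and untreated medium alike. Please also send isotype antibody, so that we can match total IgG in both, and serum for a positive control. We'll select the lowest dose that returns closure to about the untreated isotype level without slowing untreated wells, then check it and the adjacent doses on further batches.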